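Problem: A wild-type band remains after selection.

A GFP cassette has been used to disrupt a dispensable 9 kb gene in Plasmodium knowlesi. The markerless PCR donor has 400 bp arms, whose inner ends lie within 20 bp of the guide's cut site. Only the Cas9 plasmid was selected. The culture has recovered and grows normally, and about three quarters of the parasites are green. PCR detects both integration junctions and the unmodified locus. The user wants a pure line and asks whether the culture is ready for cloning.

Go ahead and clone it. Arms of 400 bp become a handicap when they lie kilobases from the cut, as when a whole long gene is removed with one central guide. In that design they may leave only a small minority edited, and extending them to at least 800 bp recovers much of the loss. Here the arms sit beside the cut, so the length of the gene is irrelevant. About three quarters edited is what this design should give, and longer arms would add very little. The wild-type band is also expected, because some parasites commonly escape cutting and persist.

1. Confirm that the green fraction was counted after recovery. Fluorescence soon after transfection can come from unintegrated donor, so recount if the timing is uncertain. Use a DNA stain to include all parasites in the total.
2. Take that fraction as p. Do not adjust it for the brightness of the PCR bands or the speed of recovery, since neither measures the proportion edited.
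3. Calculate the number of clones needed for a 95% chance of at least one positive as ln(0.05)/ln(1 − p), rounded up. With p = 0.75, the answer is three. Taking about six should provide spares.
4. Freeze some of the bulk culture, and clone by your normal limiting dilution procedure. Seed enough wells to obtain that many growing clones, remembering that most wells will be empty.
5. Expand the green clones and test both junctions, pairing a primer in the cassette with one outside the corresponding arm.
6. Test for the uninterrupted locus, using parental DNA as a positive control. Use primers that span the insertion site, because the rest of the gene is still present in a correct clone.
7. Keep clones that have both junctions and no wild-type product. If a well gives both edited and wild-type products, choose another or clone it again.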